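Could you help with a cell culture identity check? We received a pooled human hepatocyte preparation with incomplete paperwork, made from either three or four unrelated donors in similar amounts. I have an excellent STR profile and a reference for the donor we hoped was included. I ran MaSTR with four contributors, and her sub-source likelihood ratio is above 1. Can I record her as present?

Not yet. That label denotes the Simple LR, which ignores position between loci. If your pool really has three donors, expect even absent people to exceed 1.

Read the Overall LR ("sub-sub-source") instead, confirming your version's definitions. It multiplies across loci with her fixed in each contributor position, then averages those products, which addresses whether she is there at all. Absent people should stay below or near 1.

Run three and four contributors and report any disagreement. Supporting evidence is sparse, so also deliberately overcount a known pool and test non-donors.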